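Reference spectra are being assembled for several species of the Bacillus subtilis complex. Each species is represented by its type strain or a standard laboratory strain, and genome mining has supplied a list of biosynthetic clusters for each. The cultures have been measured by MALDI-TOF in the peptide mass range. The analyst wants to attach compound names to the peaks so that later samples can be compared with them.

Every species here rests on a single reference strain, and such strains can lack the signature lipopeptide while carrying its genes. A signal needs a cluster, active synthesis, recovery in the sampled fraction and successful detection. Genome mining establishes only the first, so it overpredicts. The procedure follows from testing the others.

1. Because synthesis varies by strain, take expectations from measurements of that very strain and regard other products as candidates. Add a confirmed producer and more isolates. This matters most, since otherwise one strain's deficiency becomes the description of a species.

2. Because synthesis also varies with nutrition and age, use LB, tryptic soy and glucose–glutamate media, sampled from about 8 to 72 hours.

3. Because products partition between cells and liquid, extract surfaces with 50% acetonitrile containing 0.1% trifluoroacetic acid and analyse supernatants separately. Cover at least m/z 800–3500 in positive reflector mode, using cyano-hydroxycinnamic acid matrix.

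4. Because a negative means little in the wrong fraction, search surface extracts for pumilacidins (a 14 Da ladder around 1050–1150), plantazolicin (1336.5) and lichenicidins (3021 and 3250). Search supernatants for fengycins (1450–1550) and bacillibactin (883.4, with adducts at 905.4 and 921.4). Bacillibactin is too widespread to mark a species.

5. Because masses can coincide, test assignments with medium blanks, adducts 22 and 38 Da above the protonated ion, and fragmentation. Unmatched peaks stay unnamed.

6. Because failed preparation, a wrong culture and nonproduction all leave the same gap, check the first with the producer and the second by protein fingerprinting. If both checks pass and the gap persists across media, times and fractions, enter "not detected under the conditions tested".

That entry does not exclude trace amounts. The evidence is too thin to say how often reference strains are deficient, and the B. velezensis and B. atrophaeus type strains make all three major lipopeptide families. Only measurement settles a particular case.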